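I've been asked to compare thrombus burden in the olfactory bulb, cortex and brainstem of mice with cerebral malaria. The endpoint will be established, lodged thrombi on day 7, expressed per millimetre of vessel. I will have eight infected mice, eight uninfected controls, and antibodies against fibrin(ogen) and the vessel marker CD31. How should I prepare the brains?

Most people would worry that these regions differ in vessel density, but scoring per millimetre of vessel covers that.

I'd ordinarily perfuse, which means discarding something before I count. A cleanup skews results when part of the target travels with the waste, as ceramides do when fat is extracted from a lipid sample into hexane. The equivalent here would be the earliest coagula, which are mobile and fleeting. A flush probably carries them off and makes onset look late, so onset has to be timed without one.

My endpoint, though, is thrombi that have already lodged. Those withstand flushing, and ordinary perfusion is suitable for measuring them. It also clears plasma fibrinogen that my antibody would otherwise stain.

I'll perfuse all sixteen mice with saline and then 4% paraformaldehyde, cryoprotect, and cut matched levels. After co-staining, I'll set thresholds on the controls and compare regions within each mouse.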